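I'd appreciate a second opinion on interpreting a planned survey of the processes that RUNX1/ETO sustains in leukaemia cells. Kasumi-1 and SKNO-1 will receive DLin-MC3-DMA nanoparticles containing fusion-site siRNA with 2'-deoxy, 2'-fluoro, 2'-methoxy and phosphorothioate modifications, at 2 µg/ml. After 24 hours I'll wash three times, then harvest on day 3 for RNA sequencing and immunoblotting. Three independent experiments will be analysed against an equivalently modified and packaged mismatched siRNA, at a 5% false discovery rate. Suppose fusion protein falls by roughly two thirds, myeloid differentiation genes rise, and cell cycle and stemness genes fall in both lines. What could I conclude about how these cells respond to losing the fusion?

The interpretation depends on whether the differences between active and mismatched siRNA arise from depletion of the fusion. Ionisable lipid and modified oligonucleotides can cause stress or innate immune responses, which could slow growth and raise some myeloid genes. Both arms receive the same lipid, dose and chemistry, however, and 2'-methoxy substitution dampens immune sensing. An artefact would need to be strong and peculiar to the active sequence, which is unlikely and would probably show as an interferon or stress signature in the sequencing data.

Seed-mediated silencing of other transcripts is less completely controlled, since both lines receive the same guide. To overturn the reading, it would have to produce a coordinated shift in differentiation, proliferation and stemness that happens to match the known action of RUNX1/ETO, while a substantial fall in the fusion itself did little. That is improbable, although individual genes could be off-target hits.

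Timing also appears adequate. Washing does not remove siRNA already loaded into RISC, and these lines divide only roughly once or twice in three days. The immunoblot establishes depletion at the time the RNA is collected. Three days does allow secondary responses, so the gene list will contain both direct and downstream effects.

The supported conclusion is that RUNX1/ETO sustains proliferative and stemness-associated expression and restrains myeloid differentiation in both t(8;21) lines, and that removing about two thirds of the protein is enough to begin reversing that state. This describes an early transcriptional response to partial depletion. Extending it to actual maturation, arrest or loss of self-renewal would take surface markers and morphology, cell cycle measurements and colony replating, respectively.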